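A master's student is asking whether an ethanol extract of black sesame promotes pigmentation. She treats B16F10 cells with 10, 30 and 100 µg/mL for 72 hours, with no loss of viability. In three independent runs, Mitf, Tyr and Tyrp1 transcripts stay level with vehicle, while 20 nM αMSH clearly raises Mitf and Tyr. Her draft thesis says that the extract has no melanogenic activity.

**1. The usual approach compares extract alone with vehicle, but it can miss a whole class of active substances. Which class, and why?**

It misses potentiators, which strengthen an existing signal. Melanocytes in skin receive αMSH and other cues from keratinocytes, whereas B16F10 cells grown alone lack that input. Her positive control supplies its own stimulus, so it shows only that the cells can respond. For now, she can write "no induction alone, potentiation untested".

**2. What experiment should she do next?**

She should give the extract alongside an αMSH dose that does nothing by itself. To find it, she titrates from 0.02 to 20 nM and takes the highest dose that leaves transcripts, tyrosinase activity and melanin unchanged, with 0.2 nM as a first guess. Full stimulation could hide the extract's contribution.

She then prepares vehicle, low αMSH alone, 20 nM αMSH, and all three extract doses with and without low αMSH. She equalizes ethanol, adds the treatments together in phenol red-free medium, and collects RNA at 72 hours. If low αMSH alone lifts the baseline, she reduces it. The high dose should induce Mitf and Tyr, though Tyrp1 may not follow.

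**3. How does she decide whether the extract works?**

She computes ΔCt as target Ct minus reference Ct, and fold change as 2^(−ΔΔCt). The combination is compared with low αMSH alone, and extract alone with vehicle. The interaction term of a two-way ANOVA on ΔCt tests whether the effect depends on the hormone.

She confirms any dose-dependent rise with low αMSH present, reading L-DOPA oxidation at 475 nm and cellular and secreted melanin at 405 nm. She subtracts extract blanks and normalizes to protein. Activity seen only in combination makes the extract a potentiator. How often this retest rescues a negative is unknown, and a hit would not prove an effect in human skin.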